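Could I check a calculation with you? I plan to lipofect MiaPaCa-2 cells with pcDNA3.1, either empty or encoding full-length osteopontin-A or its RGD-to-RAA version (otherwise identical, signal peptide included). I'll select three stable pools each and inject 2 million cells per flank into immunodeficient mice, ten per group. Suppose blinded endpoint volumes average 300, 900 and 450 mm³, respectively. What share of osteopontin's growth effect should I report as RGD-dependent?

I get a wild-type gain of 600 mm³ over vector, of which the mutation removes 450. Subtracting the vector group handles shared effects such as selection and endogenous osteopontin, but would transgene dose cancel too? If RAA were secreted less well, I would be crediting the motif with a shortage of protein.

Assuming a roughly linear dose response, the mutant would need to be secreted at a quarter of the wild-type level to explain the whole drop. That seems unlikely. Osteopontin is largely disordered, so two substitutions have little fold to disrupt, and the promoter and signal peptide are identical. Three pools per construct also average out much of the integration-site variation. Even a 20% shortfall would only move my estimate from 75% to about 69%, and an ELISA on conditioned medium would document the levels.

I also wonder about scale, since tumours grow multiplicatively. Log volumes give ln(2)/ln(3), or about 63%, so I would name the scale, although the interpretation is the same.

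I would report that about 75% of the osteopontin-A-induced increase in endpoint volume is RGD-dependent in this model, calculated as (900 − 450)/(900 − 300).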